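What does a clean control actually prove? I have been reading about measuring oxidised glutathione in blood with an enzyme. Standards in plain buffer react briskly, but samples that have been shaken with chloroform to remove an earlier reagent lag behind and read low. Traces of dissolved solvent probably inhibit the enzyme.

Then there is USER II, an enzyme mix that opens hairpin adapters for sequencing. It cuts free adapter almost completely in ligation buffer, yet barely touches the product in a finished, heated ligation. Some unidentified leftover is probably responsible.

Both controls look healthy because they never meet what the real sample contains.

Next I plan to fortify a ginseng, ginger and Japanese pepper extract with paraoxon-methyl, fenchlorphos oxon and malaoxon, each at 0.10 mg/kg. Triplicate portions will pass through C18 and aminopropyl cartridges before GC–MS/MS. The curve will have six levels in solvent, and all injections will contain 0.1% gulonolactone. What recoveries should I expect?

Here too, the reference skips everything that the sample goes through. Substances brought along can damp the final step, and a clean curve can't register that. My solvent standards correspond to the glutathione in buffer. Sharing a protectant is like sharing the ligation buffer, since it matches only part of the mixture. If there is suppression, I'll see poor recovery and be tempted to blame the cartridges.

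Analogy can't tell me which compounds will suffer, especially as matrix often enhances oxons in GC. It is a particular fact, on limited evidence, that paraoxon-methyl and fenchlorphos oxon read about half under these conditions. So I expect roughly 0.05 mg/kg for those two, with malaoxon much nearer the truth. Gulonolactone may itself produce the suppression when matrix is present, even as it improves other pesticides.

I'll add triplicate post-cleanup spikes and run everything with and without protectant. If the late spikes are equally low, the cartridges are cleared. Omitting protectant should bring the two oxons within 70–120%, and I'll verify that with a fresh spike at our limit before adopting a separate injection.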